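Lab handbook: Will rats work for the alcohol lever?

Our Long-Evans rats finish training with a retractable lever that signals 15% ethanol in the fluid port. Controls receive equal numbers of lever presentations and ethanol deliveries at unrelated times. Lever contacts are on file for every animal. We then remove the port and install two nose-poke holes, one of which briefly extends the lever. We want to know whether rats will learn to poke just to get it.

Stopping after one session could wrongly label the cue ineffective.

1. Schedule about four daily tests without ethanol, because preference may surface only in some later sessions.
2. Keep all four even after brief habituation, which cannot guarantee an immediate effect. Masking by exploration remains unproven.
3. Calculate active minus inactive pokes, then subtract the controls' difference to isolate pairing. Analyze sessions together, correcting planned comparisons.
4. Compare sign-trackers (rats that engaged the lever) with other paired rats, because they alone may respond.
5. Check the timing here, because this delay rests on one laboratory's work. Elsewhere, food cues commonly work in one session, with no habituation described.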